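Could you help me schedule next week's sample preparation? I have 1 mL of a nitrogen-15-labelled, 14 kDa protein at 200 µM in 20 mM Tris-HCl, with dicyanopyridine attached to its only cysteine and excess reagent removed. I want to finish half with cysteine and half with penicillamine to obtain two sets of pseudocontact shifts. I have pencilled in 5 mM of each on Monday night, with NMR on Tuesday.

Replace the overnight step with a short, concentrated reaction containing salt. Your draft would probably leave the nitriles largely unreacted, and even with salt, such dilute aminothiol is unlikely to convert both.

1. On Monday morning, exchange both portions into 50 mM Tris-HCl, pH 7.5, containing **300 mM NaCl**.
2. Bring each to 50 µM protein, about 2 mL, with **0.5 M cysteine or penicillamine** and 10 mM TCEP. Keep the final Tris, NaCl and pH unchanged, and hold at 25 °C for 30 minutes.
3. Obtain intact masses. Relative to untagged protein, you want +335 Da with cysteine and +391 Da with penicillamine. Peaks at +231 or +259 Da are half-finished tags, and should send you back to the salt and aminothiol concentrations. Do not skip this check, because little is known about how the salt requirement varies among proteins.
4. Transfer only fully converted material into low-salt NMR buffer.
5. On Tuesday, quantify at 280 nm, increasing the extinction coefficient by 6850 M⁻¹ cm⁻¹ for the cysteine tag or 5400 for the penicillamine tag. Add roughly 0.6 equivalents of lanthanoid.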